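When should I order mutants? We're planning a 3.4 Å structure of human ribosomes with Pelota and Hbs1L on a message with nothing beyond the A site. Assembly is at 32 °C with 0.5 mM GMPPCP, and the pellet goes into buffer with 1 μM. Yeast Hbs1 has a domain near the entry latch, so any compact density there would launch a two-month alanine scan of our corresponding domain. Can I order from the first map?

Best answer. Your schedule hangs on identifying whatever sits in a site that you emptied yourself. Such openings are available to everything in the tube, especially concentrated ingredients resembling the missing occupant. Those are easily forgotten once they have been diluted, while a homolog offers a more interesting explanation.

In your case the missing occupant is downstream mRNA, and the ingredient is GMPPCP. Its base could stack in the latch while its phosphates meet basic side chains. Mistake that for Hbs1L, and you would spend two months mapping an interface for which you had no evidence.

Put an assignment step ahead of the order. Nucleotide from assembly may remain in a vacated RNA site even after pelleting and a 500-fold dilution on paper. How often or why is unknown, and the identification is provisional, but checking is cheap.

Use a nucleotide elsewhere in the map as your ruler. If the density is isolated and about 0.5 kDa, fit GMPPCP first, then the other additives. If it holds, record it as a probable product of assembly at 0.5 mM, and book a preparation omitting or replacing GMPPCP if you need a direct test. Order the scan only if the density looks like protein, with secondary structure or a connection to the chain, and an alignment shows that the domain itself is conserved.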